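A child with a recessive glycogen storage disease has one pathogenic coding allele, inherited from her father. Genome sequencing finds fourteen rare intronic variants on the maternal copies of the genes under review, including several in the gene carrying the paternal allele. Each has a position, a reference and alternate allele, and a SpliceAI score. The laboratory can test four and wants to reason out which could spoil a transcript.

Start from how the transcript is made. The spliceosome recognizes a short motif around the branchpoint, forms a lariat there, and usually joins the exons at the first suitable acceptor dinucleotide downstream. Two failures follow: the motif can be damaged, or a new acceptor dinucleotide can intervene.

Now consider how the score arises. A general predictor infers splicing from sequence, where branchpoints are faint, variably placed signals. Real damage can therefore score zero, and no positive threshold retains a zero. Selection must use position independently.

The first failure gives the first rule. Using experimental and predicted maps together, keep substitutions and deletions overlapping transcribed-strand positions −2 through 0, with the branchpoint at 0. Recognition depends most on 0 and −2, so those changes and whole-motif deletions lead. A sole branchpoint has no known backup, which raises its priority.

The second failure gives the other rule: flag any acceptor dinucleotide created between branchpoint and natural acceptor, even a weak one.

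Re-sorting by SpliceAI would undo both rules, so reserve assays for hits that fit the inheritance. Position only suggests a defect, and many hits will splice normally.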